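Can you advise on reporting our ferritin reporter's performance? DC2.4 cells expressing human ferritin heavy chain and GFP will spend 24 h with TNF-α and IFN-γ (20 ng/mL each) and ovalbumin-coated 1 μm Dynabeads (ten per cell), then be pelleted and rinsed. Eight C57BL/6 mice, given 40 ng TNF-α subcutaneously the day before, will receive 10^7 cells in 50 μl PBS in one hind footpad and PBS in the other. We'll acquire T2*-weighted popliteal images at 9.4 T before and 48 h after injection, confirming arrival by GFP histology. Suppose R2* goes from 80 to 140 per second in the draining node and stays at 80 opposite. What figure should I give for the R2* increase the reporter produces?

During its 24 hours in culture, each DC2.4 cell encounters about ten ovalbumin-coated beads and is likely to engulf several. Dynabeads are superparamagnetic, containing roughly 0.2 pg of iron each at this size. Rinsing cannot remove internalised beads, and free ones pellet with the cells. The cell therefore enters the footpad with perhaps 1 to 2 pg of bead iron, which remains in its polymer matrix throughout the journey to the node. Meanwhile, its ferritin probably collects much less iron, in a far more weakly magnetic form.

If just 1% of the cells arrive, they deliver roughly 0.1 to 0.2 μg of iron to a node of a few microlitres, or around 1 mM. At a rough relaxivity of 100 per second per mM or more, that could explain the entire rise of 60 per second. GFP histology would confirm arrival without identifying the source of contrast, since the same cells carry both beads and ferritin.

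The arriving cells also bring native iron and provoke inflammation, neither of which the PBS side controls for. However, their native iron is small beside the bead load, and oedema tends to lower R2*. Without haemorrhage, these effects are unlikely to explain much of the rise.

No figure for the reporter can be obtained from this design. The increase of 60 per second, or 75%, can be reported only as the effect of injecting bead-loaded, ferritin-expressing cells, and the beads probably dominate it. To measure the reporter, replace them with soluble ovalbumin or iron-free beads, and inject identically treated GFP-only cells into the opposite footpad. The difference in R2* change between nodes, given comparable cell arrival, is the figure to report.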